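An immunoblot is meant to tell me whether a protein is there. From today's reading, it can mislead if I look only at the expected size. Native claudin-23 may migrate far above its single-molecule position, probably as a detergent-resistant assembly, and be cut off with the top of the membrane.

Nucleosome mapping has a similar blind spot. Nuclease chops fragile nucleosomes into unusually short DNA, which the customary length window omits, so their promoters look bare. Both methods draw the boundary around familiar examples and then read everything outside it as absence.

That brings me to my own job.

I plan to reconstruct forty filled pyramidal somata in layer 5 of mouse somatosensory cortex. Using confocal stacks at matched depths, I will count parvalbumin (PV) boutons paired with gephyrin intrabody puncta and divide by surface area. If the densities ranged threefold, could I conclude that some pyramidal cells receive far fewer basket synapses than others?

My boundary is visible gephyrin. A synapse with scant scaffold would go the way of the high band and the short fragment, and a cell with many such synapses would look sparsely innervated. I might invent a class of weakly connected neurons from differences in gephyrin content.

So I couldn't conclude that. Some 20–35% of verified somatic inhibitory synapses can lack detectable gephyrin. With an intrabody, about 60% of touching PV boutons can lack it, though some are just passing by. The positives are larger, and their share varies widely between cells. Other groups' findings are mixed, so I need my own check.

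I'll identify PV-positive, VGAT-positive boutons blind to gephyrin and accept those with GABA-A receptor α1 towards the soma, calibrating distances on shifted channels. I'll verify some gephyrin-negative contacts by array tomography. Then I'll plot receptor-confirmed density and gephyrin-positive fraction separately for each cell, and see which carries the spread.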